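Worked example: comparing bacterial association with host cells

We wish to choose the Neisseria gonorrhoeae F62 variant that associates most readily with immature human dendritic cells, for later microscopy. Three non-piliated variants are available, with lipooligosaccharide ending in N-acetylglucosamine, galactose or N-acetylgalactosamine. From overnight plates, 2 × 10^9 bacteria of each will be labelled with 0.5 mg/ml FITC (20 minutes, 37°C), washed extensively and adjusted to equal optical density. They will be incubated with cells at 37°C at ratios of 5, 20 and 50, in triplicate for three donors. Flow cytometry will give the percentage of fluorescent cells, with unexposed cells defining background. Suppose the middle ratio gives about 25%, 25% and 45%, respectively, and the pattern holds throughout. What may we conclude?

The N-acetylgalactosamine variant associates most readily with these cells and is the one to choose for microscopy. The other two behave alike.

Its advantage is about 1.8-fold at the middle ratio, and the ranking holds across doses and donors. Might it simply have taken up more FITC? For that to explain the result, it would need to be substantially brighter, with many cells carrying the other variants falling below the gate. FITC couples to free amino groups, mainly on proteins, and none of these terminal sugars supplies one. Equal numbers of the same strain, labelled identically, should therefore be similarly bright. Moreover, this heavy labelling should make a cell with even one or a few bacteria positive, so modest differences in brightness would shift the percentage only slightly. They are very unlikely to turn 25% into 45%.

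The measurement includes both attached and ingested bacteria, which is what we mean by association. Microscopy can then show where the bacteria lie.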